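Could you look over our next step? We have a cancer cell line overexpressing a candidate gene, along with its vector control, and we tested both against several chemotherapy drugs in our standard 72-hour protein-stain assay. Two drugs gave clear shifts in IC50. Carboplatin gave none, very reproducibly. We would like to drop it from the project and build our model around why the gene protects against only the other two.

Overlapping curves arise whenever two lines leave the same relative amount of protein in the wells. They may be equally sensitive, or one may be surviving while the other is arrested and yet to die. With carboplatin, substantial resistance can stay invisible at 72 hours, probably for that reason. Reproducibility cannot exclude this, and the other drugs vouch only for their own timing.

Before dropping carboplatin, expose both lines for 72 and 120 hours in parallel, on at least three occasions. Seed so that untreated cells grow throughout, include lower doses, and fix a starting plate. Normalize each line to its own same-day untreated wells, then calculate IC50(overexpressing)/IC50(vector) for each duration.

If a gap opens late, use the starting plate to correct for growth rate, and confirm with another endpoint, such as colony formation after washout. If none opens, report no detectable effect at either duration. Support for this masking is limited and five days is only a starting point, but your model depends on an early negative, which is when checking matters most.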